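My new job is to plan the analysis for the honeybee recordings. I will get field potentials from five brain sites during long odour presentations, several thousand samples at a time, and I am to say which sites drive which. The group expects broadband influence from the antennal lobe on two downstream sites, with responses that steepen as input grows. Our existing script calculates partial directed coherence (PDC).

Steepening means possible nonlinearity, so I can't assume even the script's linear links will be right. A simulated five-channel network with two squared outputs from one driver gives PDC plenty of false arrows that survive surrogate testing. For bees that is something to check, especially as labs disagree about the effect.

I'll start with partial mutual information on mixed embedding (PMIME), which holds up in that simulation. I need nearest-neighbour estimates and a 5-sample maximum lag, lengthened if transmission is slower. Anything above zero is a link. Beside it goes PDC, with 100 phase-shuffled surrogates at p < 0.05.

Then I'll mimic our channel count, length and spectra in about 100 runs, with two realistic quadratic links and again with none, tallying invented and lost arrows. If PDC rarely invents any, it stays for linear links. If not, I'll try standardised channels with iterative amplitude-adjusted surrogates, requiring rare false arrows and intact linear ones. Should that fail, I'll use PMIME if it passes, and otherwise mark the wiring unresolved.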